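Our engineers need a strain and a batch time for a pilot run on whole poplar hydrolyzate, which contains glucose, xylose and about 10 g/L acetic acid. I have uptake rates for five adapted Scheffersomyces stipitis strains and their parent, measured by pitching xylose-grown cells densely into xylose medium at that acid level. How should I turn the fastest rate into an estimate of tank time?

Remeasure all six strains with both glucose-grown and xylose-grown inocula before quoting a time. Your pilot cells must start using xylose after glucose, with acid present. Your rates omit that transition, so they could understate tank time and favor the wrong strain.

Harvest with sugar still present, wash, and calculate q = xylose concentration drop / (time since pitching × mean biomass concentration), stopping before xylose runs out. A different winner is possible, though far from established. Shortlist by glucose-grown q, then time those strains in your poplar hydrolyzate and give the engineers that figure.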